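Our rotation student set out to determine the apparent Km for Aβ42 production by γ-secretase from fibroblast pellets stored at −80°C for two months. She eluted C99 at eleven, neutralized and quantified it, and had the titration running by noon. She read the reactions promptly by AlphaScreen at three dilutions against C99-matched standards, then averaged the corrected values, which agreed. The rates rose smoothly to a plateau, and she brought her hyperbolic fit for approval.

Rejecting this curve because of the two months in the freezer would confuse the enzyme source with the substrate and waste a sound experiment. The storage concern applies to purified C99. When that protein has been frozen, particularly for over a week, bead signals at the foot of a titration can become erratic even though the top looks normal. Aggregation is the presumed explanation.

Her C99 went from column to reaction within an hour and was never stored. Her routine readings also agreed across dilutions, so nothing suggests that the counts misrepresent the product.

The standard analysis is therefore appropriate. She should keep her fit to v = Vmax[S]/(Km + [S]), look over the residuals as she would for any regression, and give both parameters with confidence intervals. The Km should be labeled as an apparent value for Aβ42, since the balance between cleavage products shifts with substrate concentration. Her methods should state the incubation time and how the membranes were prepared. With those ordinary details included, the fit can be approved.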